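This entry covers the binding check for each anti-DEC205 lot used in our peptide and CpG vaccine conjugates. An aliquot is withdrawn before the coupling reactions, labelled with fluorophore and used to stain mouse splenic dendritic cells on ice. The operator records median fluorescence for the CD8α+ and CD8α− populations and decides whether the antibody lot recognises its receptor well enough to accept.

The standard check uses a plain isotype and a receptor block, and its weakness is that it cannot identify binding through attached cargo. That matters once an antibody carries a minimal epitope or phosphorothioate oligonucleotide, either of which may stick to dendritic cells lacking the receptor. This aliquot is taken before coupling and carries neither, so use the standard check unchanged.

1. Block Fc receptors and exclude dead cells, because both can contribute ordinary background.
2. Titrate the aliquot beside the previous lot and select a concentration below the plateau, since excess antibody can conceal lost activity.
3. Include an isotype with the same fluorophore. It is a fair match because there is no cargo to reproduce.
4. Pretreat one sample for 15 minutes with unlabelled anti-DEC205 at 100 µg/ml to establish receptor dependence.
5. Accept the lot if it performs like its predecessor, favours CD8α+ cells and falls to about isotype level when blocked. Enter the result under the antibody lot, because finished conjugates are assessed separately.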